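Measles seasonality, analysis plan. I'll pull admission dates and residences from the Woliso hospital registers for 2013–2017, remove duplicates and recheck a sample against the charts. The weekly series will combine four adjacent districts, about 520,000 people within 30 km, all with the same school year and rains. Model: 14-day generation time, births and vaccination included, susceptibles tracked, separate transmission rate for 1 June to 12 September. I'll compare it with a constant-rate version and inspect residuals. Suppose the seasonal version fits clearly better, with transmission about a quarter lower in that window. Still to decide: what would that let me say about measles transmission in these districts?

The window covers the main rains, when travel to hospital may be harder, so could fewer admissions be masquerading as less transmission? The two leave different patterns. If a quarter fewer patients reached us, counts would step down by a quarter and recover when the roads did. Lower transmission compounds: the window spans about seven generations, so a 25% cut would leave incidence very roughly seven or eight times lower than otherwise, before allowing for spared susceptibles, and recovery would be gradual. Access would have to worsen progressively and severely to mimic that, which is unlikely within 30 km, and abrupt steps would show in the residuals I'm already inspecting.

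So a clearly better fit would let me say that measles transmission in these districts is seasonal, and about a quarter lower from 1 June to 12 September than in the rest of the year, after accounting for births, vaccination and susceptible depletion. I'll report that estimate with its interval and describe the window as coinciding with the school holidays and rains, without assigning the drop to either.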